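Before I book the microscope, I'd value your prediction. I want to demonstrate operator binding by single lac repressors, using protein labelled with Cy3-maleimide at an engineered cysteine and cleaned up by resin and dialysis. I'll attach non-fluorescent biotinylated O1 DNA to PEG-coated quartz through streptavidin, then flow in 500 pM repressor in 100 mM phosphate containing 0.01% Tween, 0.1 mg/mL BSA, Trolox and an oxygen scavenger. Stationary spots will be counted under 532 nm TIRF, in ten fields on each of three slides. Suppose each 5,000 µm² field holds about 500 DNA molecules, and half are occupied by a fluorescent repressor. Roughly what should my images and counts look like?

Half of 500 DNA molecules gives 250 fluorescent complexes per field. Losses through incomplete labelling, inactive protein or weakened binding in phosphate are already included in that stated occupancy, so they should not be subtracted again.

Before reaching the operator, labelled protein could stick to coating defects, while residual dye or impurities could add spots of their own. To change the interpretation, these would need to approach a hundred or more per field. Resin and dialysis remove most free dye, and PEG, BSA and Tween suppress adsorption. At 500 pM, a sound surface should give roughly a few to a few tens of background spots, which a slide without DNA will measure.

Unbound repressor remains in solution at about 0.3 molecules per cubic micrometre. An evanescent depth of roughly 100 nm therefore contains about 150 molecules per field, but they leave that layer within a millisecond or so. In a 100 ms exposure they contribute only a faint haze.

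Once bound, a molecule could escape counting by bleaching or overlapping a neighbour. Trolox and the scavenger should keep Cy3 visible much longer than a snapshot requires, provided focusing is done on an adjacent field. At 0.05 spots per square micrometre, nearest neighbours average about 2.2 µm apart, and only 1 to 2% have a neighbour within 300 nm.

The images should show well-separated, stationary, diffraction-limited spots on a dim background, at about 250 per field. Counting scatter will be around 16, with additional variation from DNA coverage, giving roughly 2,500 spots per slide and 7,500 overall. Some will be brighter and bleach in multiple steps because the repressor is oligomeric. Much lower counts with non-operator DNA will establish that the binding is operator-specific, and the plan justifies booking the microscope.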